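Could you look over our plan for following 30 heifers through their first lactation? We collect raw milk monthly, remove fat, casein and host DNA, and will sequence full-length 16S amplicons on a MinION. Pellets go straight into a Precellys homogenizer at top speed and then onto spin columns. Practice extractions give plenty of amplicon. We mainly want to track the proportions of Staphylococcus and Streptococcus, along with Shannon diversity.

What catches my eye is that your pellets go straight onto beads. Mechanical lysis alone tends to shortchange exactly those two genera and depress diversity, while producing ample amplicon. Long reads cannot restore DNA that was never released.

Soften the walls beforehand with mutanolysin (100 U) and lysozyme (25 µg/mL final is a reasonable choice) in 450 µL lysis buffer at 37 °C. Follow with 10 µL of 12.5 mg/mL proteinase K at 55 °C. Half an hour each at 350 rpm is enough. Heat at 70 °C for ten minutes, then homogenize and use your columns.

Top speed also needs justifying. Put a known mixture of intact staphylococci, streptococci, Corynebacterium and Gram-negatives through the whole procedure at gentle and hard Precellys settings. Gentle runs can miss Corynebacterium, whereas harsh ones can shrink the Gram-negative share. Adopt the setting that best reproduces the mixture.

Findings vary between laboratories, so confirm the enzyme effect on replicate portions of one heifer's milk, then keep the protocol unchanged for the entire lactation.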